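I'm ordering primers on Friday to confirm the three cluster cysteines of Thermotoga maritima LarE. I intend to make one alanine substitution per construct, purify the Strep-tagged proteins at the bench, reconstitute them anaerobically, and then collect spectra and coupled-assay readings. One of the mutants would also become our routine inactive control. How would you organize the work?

Order primers for the doubles and triple too. Reconstituted LarE singles show nearly wild-type absorbance and about two-thirds of the assay signal, making them poor negative controls.

Compare A410/A280 immediately after purification, at 100 μM with matched air exposure, when singles give about half the wild-type ratio. Reconstitute in parallel, desalt and rescan. Keep the proteins anoxic and assay against a no-enzyme blank and wild-type dilutions, because the response is nonlinear. If activity persists, look for progressive loss in the doubles and triple. Use the triple as your control after confirming that it folds and stays essentially inactive when reconstituted.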